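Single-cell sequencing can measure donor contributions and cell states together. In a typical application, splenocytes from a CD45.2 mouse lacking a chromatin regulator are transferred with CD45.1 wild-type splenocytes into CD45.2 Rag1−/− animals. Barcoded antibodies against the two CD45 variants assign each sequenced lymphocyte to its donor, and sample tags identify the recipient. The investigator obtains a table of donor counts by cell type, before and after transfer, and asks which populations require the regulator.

Reserve sample tags in every experiment for recipients of two wild-type donors. These animals should receive CD45.2 littermate cells with the same CD45.1 competitors, and match the test animals in strain, sex, dose and harvest day.

Testing abundance against the inoculum alone is inadequate, because unmodified CD45.1 CD8+ T cells can outnumber their CD45.2 counterparts by twofold to as much as tenfold. CD4+ and B cell clusters stay evenly mixed, which makes the depletion look convincingly specific. The imbalance arises in the animal, so deeper sequencing cannot correct it.

For each recipient and lineage, take the log2 CD45.2/CD45.1 ratio at harvest and subtract its input counterpart. The mutant group's average minus the control group's average estimates the regulator's effect, if gene and background act multiplicatively. Calculate its confidence interval with mice as replicates and experiments as blocks. Confirm findings with reversed markers, and measure absolute numbers, division and death before inferring altered expansion.

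The bias has been characterized only narrowly, so establish its size locally. Without that baseline, report a depleted CD8+ cluster as confounded with congenic background.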